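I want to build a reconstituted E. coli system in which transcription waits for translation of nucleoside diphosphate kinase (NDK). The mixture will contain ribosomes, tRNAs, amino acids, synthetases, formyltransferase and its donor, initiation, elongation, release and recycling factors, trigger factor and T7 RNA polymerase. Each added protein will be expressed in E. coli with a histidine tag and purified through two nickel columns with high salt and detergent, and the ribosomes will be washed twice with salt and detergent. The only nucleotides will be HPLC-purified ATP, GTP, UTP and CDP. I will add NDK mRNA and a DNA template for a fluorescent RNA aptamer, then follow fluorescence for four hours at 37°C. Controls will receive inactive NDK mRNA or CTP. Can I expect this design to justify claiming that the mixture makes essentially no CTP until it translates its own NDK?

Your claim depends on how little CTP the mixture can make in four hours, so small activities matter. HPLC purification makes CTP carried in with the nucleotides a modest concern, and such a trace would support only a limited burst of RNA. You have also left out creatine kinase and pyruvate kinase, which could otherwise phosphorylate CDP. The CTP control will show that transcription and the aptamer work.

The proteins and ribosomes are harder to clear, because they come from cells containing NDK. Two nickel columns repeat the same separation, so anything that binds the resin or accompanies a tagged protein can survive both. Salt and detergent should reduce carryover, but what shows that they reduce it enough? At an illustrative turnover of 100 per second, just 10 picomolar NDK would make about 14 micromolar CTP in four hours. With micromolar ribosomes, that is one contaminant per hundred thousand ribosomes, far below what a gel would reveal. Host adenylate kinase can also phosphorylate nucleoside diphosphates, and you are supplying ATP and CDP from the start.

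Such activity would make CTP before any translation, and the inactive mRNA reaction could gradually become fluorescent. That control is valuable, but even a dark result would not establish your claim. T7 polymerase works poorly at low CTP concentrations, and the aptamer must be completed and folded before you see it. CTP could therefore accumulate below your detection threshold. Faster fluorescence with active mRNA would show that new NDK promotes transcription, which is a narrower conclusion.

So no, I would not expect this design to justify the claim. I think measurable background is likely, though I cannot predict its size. The first change I would make is to drop trigger factor. Limited experimental evidence indicates that it can carry substantial NDK activity even after repeated stringent nickel purification. Nothing in your list would reveal that, its cause is unexplained, and it may not hold for every batch. However, translation does not require this chaperone, so omitting it removes a likely source at little cost. Should your product prove to need it, add back only a batch that shows no CTP-dependent conversion of ADP to ATP.

Purify the remaining proteins and wash the ribosomes as planned. Then incubate the revised mixture with inactive mRNA and no DNA template for four hours, and measure CTP by liquid chromatography and mass spectrometry against a small spike. This covers residual NDK and other host kinases without depending on the aptamer's threshold. Extensive cleaning can lower translation yield, so confirm that active NDK mRNA still switches fluorescence on. A clear response above a negligible measured background would support saying that CTP production waits for translation.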